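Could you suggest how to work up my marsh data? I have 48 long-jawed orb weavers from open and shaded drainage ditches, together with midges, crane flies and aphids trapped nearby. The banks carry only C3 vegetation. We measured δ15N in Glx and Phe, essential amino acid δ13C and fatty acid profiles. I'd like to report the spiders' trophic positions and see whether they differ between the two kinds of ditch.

Your biggest decision is how to count the final step. Spiders seem to raise Glx−Phe by around 1.9‰, a quarter of the usual 7.6‰, so the conventional calculation would cost yours about 0.75 of a level.

First, get each animal's algal protein share, f, from the carbon data. Use the fatty acids to check what supports your midges, since anything litter-derived counts as terrestrial. Your baseline is β = 3.4f − 8.4(1 − f).

Next, with D as Glx δ15N minus Phe δ15N, score insects as 1 + (D − β) / 7.64 and spiders as 2 + (D − β − 1.89) / 7.64. That removes the spider's small increment and credits it with a whole step.

The 1.89 is poorly established for web builders, so test it. Within each food channel, subtract the lowest-level prey's D from the spiders' D. This gives a noisy upper bound on their enrichment, and values well under 7.6‰ argue against the conventional constant.

Finally, compare the ditches. Changing the spider constant will move both means equally and leave their difference intact.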